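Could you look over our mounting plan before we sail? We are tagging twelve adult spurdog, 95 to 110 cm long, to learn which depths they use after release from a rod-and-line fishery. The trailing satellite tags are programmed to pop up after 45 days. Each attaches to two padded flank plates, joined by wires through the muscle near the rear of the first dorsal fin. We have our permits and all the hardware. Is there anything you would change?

Your placement is suitable. Muscle-only mounts become a problem on long deployments, when the wires have time to migrate out and tags can be shed at roughly six to seven months. That is why year-long work calls for a front wire through the cartilage at the base of the first dorsal spine. Your tags release at 45 days, well within the time that muscle normally holds, so proceed as planned.

1. Lay plastic plates of about 45 × 10 × 2 mm on 3 mm silicone pads, on either side of your chosen site.
2. Insert two parallel hollow needles through the muscle, matching the hole spacing and staying well above the vertebral column.
3. Feed through 0.8 mm stainless steel wire and fix the plates in place.
4. Attach the tag with 1 mm braided nylon, allowing it to clear the fin without spare loop that could snag.

Afterwards, review any early report as you normally would. A release triggered by constant depth, for example, can mean that the shark died.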